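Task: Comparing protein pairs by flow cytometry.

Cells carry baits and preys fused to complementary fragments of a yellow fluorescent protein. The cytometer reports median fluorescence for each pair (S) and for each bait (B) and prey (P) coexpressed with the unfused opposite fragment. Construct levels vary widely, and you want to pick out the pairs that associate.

The customary fix is to divide S by B × P, which overcorrects bright constructs if spontaneous fragment assembly increases less than proportionally with that product. Determine whether it does for your reporter. In the same session, acquire dozens of presumed non-binding pairs covering your samples' range of products. Fit log S = α + β·log(B × P) to these alone, checking that the plot is straight. Rank each test pair by how far its log S exceeds the fitted value. Division is adequate only when β comes out near one.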